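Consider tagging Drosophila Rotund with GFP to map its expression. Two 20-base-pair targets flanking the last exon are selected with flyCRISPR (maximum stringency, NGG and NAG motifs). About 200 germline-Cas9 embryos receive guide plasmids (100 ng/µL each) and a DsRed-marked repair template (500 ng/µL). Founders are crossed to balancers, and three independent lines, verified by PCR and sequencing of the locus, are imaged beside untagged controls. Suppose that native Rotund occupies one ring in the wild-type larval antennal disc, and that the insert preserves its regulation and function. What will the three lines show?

Besides cutting the intended sites, Cas9 could cut similar sequences elsewhere, and sequencing the locus would not reveal that. However, stringent guide selection covering both NGG and NAG sites leaves few plausible targets in the fly genome. To change your map, a stray mutation would have to alter antennal patterning or Rotund expression, and to mislead you consistently it would have to occur in all three independent lines. Balancer crosses will not reliably remove linked mutations, but that coincidence is still very unlikely.

The repair template also brings in DsRed, which has its own promoter and can contribute a little signal in the green channel. Interference with Rotund regulation is excluded by your premise. Optical spillover would not be revealed by untagged controls, but the usual 3xP3 marker is active in the visual system and some other neural tissue, so it should not produce an antennal ring. Sequential acquisition of the red and green channels will identify it.

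GFP itself will label any isoform that shares the tagged end. At this locus that can include Roughened eye, so you may also see signal in the eye portion of the eye-antennal disc. This would be real expression from the locus, anatomically separate from the pattern you are mapping, and would not change the antennal result.

All three lines should therefore show the same single ring of GFP in the larval antennal disc, matching native Rotund, with the signal in nuclei as expected for a transcription factor. The untagged controls should show only background fluorescence and no ring.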